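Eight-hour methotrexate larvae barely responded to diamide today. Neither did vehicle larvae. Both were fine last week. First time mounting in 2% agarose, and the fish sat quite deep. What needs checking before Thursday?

The mounting is the likeliest cause, since both groups failed together. Deep agarose delays diamide reaching the fish, and the depth probably matters more than the percentage. Today's run therefore tells you nothing about methotrexate.

Before Thursday, test a few untreated larvae in last week's mount, today's mount and free in solution, using freshly made diamide at the usual concentration. Record for longer than normal.

- If only the deep mount responds weakly or late, return to the old method, or use a thin layer of 0.8 to 1% low-melting agarose. If you need 2% for stability, cut it away from the region you image.
- If all three respond, today's diamide stock or dilution was probably at fault. Use the fresh stock on Thursday.
- If none responds, compare excitation, filters and gain with last week's, and check sensor expression and larval age. Then try peroxide as an independent positive control, if your sensor responds to it.

Check heartbeat and blood flow too, and cool the agarose to about 30 to 35 °C before embedding, since stressed larvae may start out oxidised and have little room to respond. Comparing raw baselines with last week's will help you spot that.

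On Thursday, confirm the response in a spare untreated larva before starting the eight-hour treatment. If you are testing folate-dependent NADPH supply in stressed beta cells, add a group with the full stress but methotrexate for only the final hour, and compare recovery plateaus. Eight hours of methotrexate can hide the deficit, possibly by also inhibiting NADP+ synthesis.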